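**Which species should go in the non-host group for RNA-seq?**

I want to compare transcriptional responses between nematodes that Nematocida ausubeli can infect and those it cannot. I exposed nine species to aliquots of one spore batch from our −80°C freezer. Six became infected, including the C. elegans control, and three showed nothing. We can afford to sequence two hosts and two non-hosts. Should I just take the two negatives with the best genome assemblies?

**Best answer**

Using one frozen batch and checking it on C. elegans keeps the inoculum consistent, but it can make a weak host look like a non-host. Stored spores may lose the ability to infect a barely susceptible species while still infecting a permissive one. Your control cannot exclude this, so you could end up sequencing hosts on both sides of your comparison.

Retest all three negatives with spores that have never been frozen before you choose.

1. Keep the parasite in live cultures, and time the test larvae to be ready on purification day.
2. Purify the spores, filter out worms and eggs, count, and plate that same day. This is the essential step. A brief wait on ice is reasonable, but no safe storage period is known.
3. Divide the preparation among the species at equal doses, with C. elegans and spore-free controls. Use at least two strains per species, and add a higher dose.
4. Score meronts and spores after about 72 hours at 23°C. Recheck negatives at 120 hours.
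5. Run perhaps three rounds, each with a new preparation. If you stagger species, purify again and repeat the controls for each group.
6. Record spore age, storage history, and infected and total counts.

Your six positives stand. Any species infected only by fresh spores is weakly susceptible and should leave the non-host group. Choose by assembly quality among those remaining, and describe them as having no infection detected under your conditions. Zero among n animals gives a 95% upper bound of about 3/n for that inoculum.

Evidence for the storage effect is slim, and it is unknown whether extra frozen spores would compensate. If you want frozen stock for the sequencing exposures, test one preparation fresh and after the planned storage time, with identical doses and strains. Include the least susceptible host that fresh spores infect, and keep it as your sensitivity control.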